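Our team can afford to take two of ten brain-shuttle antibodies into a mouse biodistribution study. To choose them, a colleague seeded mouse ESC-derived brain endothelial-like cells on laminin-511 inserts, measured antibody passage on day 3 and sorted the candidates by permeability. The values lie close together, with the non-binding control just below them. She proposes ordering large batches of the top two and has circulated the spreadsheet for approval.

Hold the order, because this ranking cannot yet support the choice. On day 3, these monolayers typically have less than half their eventual resistance. Antibody passing between cells adds to any receptor-mediated transport, so the leaders may just have landed in the leakiest wells. The control's position fits that explanation.

Repeat the screen with about a week for maturation. Replace laminin-511, which yields a much looser barrier, with 80 µg/mL collagen IV plus 20 µg/mL fibronectin. Seed 1 × 10⁶ cells/cm² and supply fresh medium containing 10 µM retinoic acid every day. Monitor (resistance − blank) × area, and dose once it stops climbing, usually around day 7 and within days 5–10. Exclude inserts below 300 Ω·cm². Your own readings matter because this schedule has only been established for one line.

Compute Papp as accumulation rate divided by the product of area and donor concentration, then apply 1/Pe = 1/Papp − 1/Pblank. Advance the candidates that clearly exceed the non-binding control, and let the animal work test whether that ranking holds.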